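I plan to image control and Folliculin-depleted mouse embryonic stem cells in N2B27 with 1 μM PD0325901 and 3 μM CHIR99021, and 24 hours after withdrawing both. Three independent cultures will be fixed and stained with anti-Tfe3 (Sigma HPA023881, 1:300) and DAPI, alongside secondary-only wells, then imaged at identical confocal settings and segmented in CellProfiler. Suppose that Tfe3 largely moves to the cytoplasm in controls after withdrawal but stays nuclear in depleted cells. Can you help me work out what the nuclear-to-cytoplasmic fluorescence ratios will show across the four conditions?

CellProfiler uses DAPI to outline each nucleus, and you then divide the mean Tfe3 signal inside it by that in a surrounding cytoplasmic ring, after subtracting background. The ratio therefore follows the protein's distribution and is largely independent of overall staining brightness. In 2i, Tfe3 is normally present in both compartments with appreciable nuclear enrichment, and Folliculin acts to keep it out of the nucleus.

Secondary-only wells won't reveal whether the primary antibody also binds another protein. However, a steady cross-reacting signal would be shared by all four conditions and would narrow the differences while preserving their direction. To hide a relocation as large as you describe, it would have to dominate the staining or move the opposite way on withdrawal, and nothing here suggests either.

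**Expect three high ratios and one low one.** Controls in 2i should be above 1, then fall clearly by 24 hours after withdrawal, to around 1 or below. Depleted cells in 2i should be at least as high as the matching controls, and probably higher. After withdrawal, they should stay high, well above the withdrawn controls.

Take the median cell ratio for each culture, giving three values per condition, and test the interaction between depletion and withdrawal. A large drop in controls with little change in depleted cells will show that Folliculin depletion keeps Tfe3 nuclear when the inhibitors are removed.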